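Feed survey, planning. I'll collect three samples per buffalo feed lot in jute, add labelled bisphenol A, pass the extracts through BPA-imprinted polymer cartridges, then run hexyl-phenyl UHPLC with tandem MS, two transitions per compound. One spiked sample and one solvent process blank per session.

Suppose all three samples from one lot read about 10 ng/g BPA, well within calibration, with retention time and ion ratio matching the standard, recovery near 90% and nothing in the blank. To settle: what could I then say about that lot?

If this result were wrong despite clean controls, where would the error have entered? My first thought is a natural feed component that survives the cartridge and is mistaken for BPA, since a solvent blank contains no feed and a spike can recover well on top of an interference. But that component would have to be retained by the imprinted polymer, co-elute with BPA on hexyl-phenyl, share its precursor mass and give both fragments in the same proportion. That is very unlikely for anything supplying much of a 10 ng/g signal. Co-extracted material is more likely to suppress ionisation, which the labelled BPA corrects.

Working further back, the process blank covers solvents, glassware and cartridge bleed, but it never touches the jute. Could the bags have contaminated all three samples alike? As a rough estimate, a 500 g sample would need to gain 5 μg of BPA. A 50 g bag would have to contain 100 ng/g and surrender all of it, or contain several μg/g if only a few percent transferred to dry feed. That is improbable for plain jute, although I would extract a piece if the bags were coated, heavily printed or reused. Uneven contact would also tend to give less consistent readings than these.

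I would therefore report that the lot, as sampled, contains BPA at about 10 ng/g, or 10 μg/kg, with identity supported by retention time and ion ratio. If the three samples came from separate parts of the lot, their agreement suggests that this level is typical of it, though isolated hot spots could be missed. I would state whether the figure is on an as-received or dry basis, and apply no further recovery correction to an isotope-dilution result. The measurement doesn't establish where the BPA came from or how much reaches the milk.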